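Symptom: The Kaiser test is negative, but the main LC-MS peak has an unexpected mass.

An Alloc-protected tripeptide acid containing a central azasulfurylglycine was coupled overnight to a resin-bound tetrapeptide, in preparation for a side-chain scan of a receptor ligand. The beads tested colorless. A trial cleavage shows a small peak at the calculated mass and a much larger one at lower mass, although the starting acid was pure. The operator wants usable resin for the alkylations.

Restart on fresh resin with a fragment carrying Fmoc on its sulfonyl-bound hydrazide nitrogen. Left unsubstituted, the fragment can split on activation and donate only its Alloc-bearing residue. Those chains have no free amine, which explains the colorless beads and makes recoupling useless.

To confirm the diagnosis, subtract 94 Da and the fragment's C-terminal residue mass from the unsubstituted target mass. The result should match the large peak.

To prepare the replacement, react the Alloc tripeptide tert-butyl ester in aqueous dioxane with sodium carbonate (1.4 equivalents) and Fmoc-OSu (1.2 equivalents). Follow 1 hour at 0 °C with 18 hours at ambient temperature, purify, and expose to 1:1 TFA/dichloromethane for 1.5 hours. Couple with 1.25 equivalents each of this acid, HOBt and DIC in DMF over 18 hours. Acetic anhydride capping must precede Fmoc removal, which takes two 30-minute washes with 20% piperidine in DMF.

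How much deletion other sequences suffer is poorly established, so require a satisfactory trial cleavage before alkylating any new batch.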